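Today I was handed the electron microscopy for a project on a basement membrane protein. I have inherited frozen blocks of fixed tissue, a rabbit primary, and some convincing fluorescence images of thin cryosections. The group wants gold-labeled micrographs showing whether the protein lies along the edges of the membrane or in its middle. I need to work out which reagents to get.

I should use three layers: the rabbit primary, unconjugated goat anti-rabbit, and then gold anti-goat. Those fluorescence images tell me that the primary binds, but they cannot tell me whether a bulky gold conjugate will get into dense matrix. Going straight to gold could leave me with a few uninterpretable dots. Plain IgG may get in and give the gold more to hold, and I can tolerate another 10–15 nm if the layers are far apart. The evidence is slim, so I will stain a two-layer section alongside and compare counts.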